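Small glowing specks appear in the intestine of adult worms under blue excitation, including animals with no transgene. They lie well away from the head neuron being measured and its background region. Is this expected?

Yes, this is expected. The specks are almost certainly gut granules, the lysosome-related organelles in C. elegans intestinal cells. They are naturally autofluorescent, brightest under ultraviolet but readily visible with blue excitation and a GFP filter set. Seeing them in animals with no transgene shows that they do not come from your reporter.

Because they lie well away from both the neuron and its background region, they should not affect your measurement, and you can carry on without any correction.

A few habits will keep it that way:

- Keep the background region close to the neuron and in front of the intestine, which begins just behind the terminal bulb of the pharynx. If an animal shifts, check that the gut has not slid into either region.
- Set exposure and display contrast using the neuron, since automatic settings may follow the brighter granules. If you use automatic tracking or thresholding, crop to the head first so that the software cannot lock onto one.
- Compare animals of the same age and feeding history, usually well-fed day 1 adults, because intestinal autofluorescence changes with age and stress.

If you later need to image a cell nearer the intestine, use a bandpass emission filter of roughly 500 to 550 nm rather than a longpass filter, which lets through more of the broad autofluorescence. Partly closing the field diaphragm to leave the gut unlit also reduces scattered light, and confocal imaging helps when the gut lies above or below the cell. To identify a doubtful spot, switch briefly to a DAPI filter set after the recording, as gut granules are bright there and GFP shows little signal.

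It is worth saving one image of a nontransgenic animal at your usual settings as a reference for what normal autofluorescence looks like on your microscope.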